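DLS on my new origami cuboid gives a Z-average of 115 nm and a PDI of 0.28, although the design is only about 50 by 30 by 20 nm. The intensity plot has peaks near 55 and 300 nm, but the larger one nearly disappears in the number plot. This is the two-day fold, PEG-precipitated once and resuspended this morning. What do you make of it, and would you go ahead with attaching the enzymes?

You most likely have folded monomers plus a few aggregates, so I'd go ahead after a quick gel. The 55 nm peak is plausible for your cuboid. Large particles scatter disproportionately and inflate the Z-average, although the number plot understates their share of your material.

- Incomplete resuspension after PEG is likeliest. Shake gently overnight at 25 to 30 °C in folding buffer, spin at 10,000 g for five minutes, and remeasure the supernatant. This also removes dust.
- If clusters persist, suspect blunt-end stacking or excess magnesium. Try about 10 mM MgCl2, or refold with poly-T ends.

Run crude and purified samples on cold 1.5% agarose with 11 mM MgCl2. If one sharp band dominates, recheck the concentration and attach the enzymes. Otherwise, gel-purify first. Save some bare origami for comparison. If the crude is aggregated too, next time try a few hours at the temperatures where it folds, then cool quickly, since finished structures may clump while kept warm.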